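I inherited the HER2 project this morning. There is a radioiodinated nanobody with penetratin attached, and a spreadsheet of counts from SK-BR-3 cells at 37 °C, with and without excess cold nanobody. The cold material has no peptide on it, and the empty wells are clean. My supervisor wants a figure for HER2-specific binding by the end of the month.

My first impulse is to subtract and write "at least this much is specific." But that assumes the cold nanobody competes only at HER2. It can also lower a penetratin conjugate's binding on receptor-negative cells, possibly because the nanobody portion makes surface contacts of its own. My supposed minimum could be too high, and empty wells tell me nothing about sticking to cells.

So I need HER2-negative cells, ideally an SK-BR-3 knockout, and I need to block them too. I'll run both lines with and without competitor, matching cell amount, concentrations, time and temperature, and acid-wash in the cold to separate surface from internalized counts. Peptide-free tracer goes alongside as a check.

Working in percent of added activity, I'll take the fall on SK-BR-3, deduct the fall on the negative line and propagate all four errors. If SK-BR-3 retains more after blocking, I'll titrate competitor on both and call the answer approximate.

The correction is unvalidated, and my conjugate may not need it. If the negative cells show no fall, plain subtraction will do.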